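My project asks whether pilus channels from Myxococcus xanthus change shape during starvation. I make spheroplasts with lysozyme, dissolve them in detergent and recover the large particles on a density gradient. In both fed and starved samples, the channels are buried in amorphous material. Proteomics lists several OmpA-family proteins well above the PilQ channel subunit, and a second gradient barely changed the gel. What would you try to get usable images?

Fractions like these probably form when undigested peptidoglycan holds OmpA-family proteins together, making particles that accompany the channels through each gradient. Spheroplast formation does not guarantee complete digestion.

Reverse the order. Extract with 1% dodecyl maltoside, clarify, and collect a pellet at 140,000 × g for 40 minutes. Treat the resuspended pellet, still in detergent, with 0.5 mg/mL lysozyme and 5 mM EDTA for 15 minutes at 37 °C. Repellet and discard the released proteins before your gradient.

The benefit may not transfer between species, so compare both orders on one split sample by SDS-PAGE.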